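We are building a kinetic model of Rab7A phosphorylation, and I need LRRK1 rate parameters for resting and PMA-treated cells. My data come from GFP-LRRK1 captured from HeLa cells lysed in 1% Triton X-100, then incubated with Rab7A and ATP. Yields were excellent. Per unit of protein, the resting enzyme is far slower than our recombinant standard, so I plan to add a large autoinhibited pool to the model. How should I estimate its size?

Repeat the measurements with 0.3% CHAPS lysis before fitting an autoinhibited pool. Triton gives good yields of LRRK1 with depressed activity, so that parameter could end up describing your buffer. CHAPS or 1% digitonin preserves activity nearer the recombinant level.

Prepare matched serum-starved dishes with and without 160 nM PMA for 30 minutes. Lyse one set in CHAPS and another in Triton, and wash all beads without Triton. Assay them alongside your standard and a kinase-inactive control, staying within the linear range. For each sample, divide the ratio of phosphorylated to total Rab7A by the LRRK1 signal. Use the CHAPS values as relative rates, and consider autoinhibition only if a gap remains.

Do not rescale the old numbers with an assumed correction. The detergent effect has had little testing, and your paired dishes will show its size in HeLa cells.

If the model also needs cellular phospho-Rab7A levels, take them all from Triton lysates. The gentler detergents leave you with approximately half the Rab7A, so mixing raw signals would distort the fit.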